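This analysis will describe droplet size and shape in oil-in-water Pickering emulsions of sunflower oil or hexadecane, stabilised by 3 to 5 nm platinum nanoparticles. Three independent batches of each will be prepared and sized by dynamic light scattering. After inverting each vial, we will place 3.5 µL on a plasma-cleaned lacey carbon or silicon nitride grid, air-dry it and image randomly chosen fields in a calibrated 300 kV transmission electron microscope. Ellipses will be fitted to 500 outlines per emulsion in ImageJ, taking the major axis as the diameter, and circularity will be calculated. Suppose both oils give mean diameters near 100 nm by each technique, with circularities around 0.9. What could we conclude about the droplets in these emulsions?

We could conclude that both emulsions contain objects with a hydrodynamic diameter near 100 nm, and that they leave roughly round deposits of similar width when dried. We could not conclude that the droplets in suspension have a circularity of 0.9, or that microscopy has confirmed their native size.

The limitation is the preparation. Air-drying removes the continuous phase, and capillary forces can flatten, merge or rupture droplets as the water recedes. Hexadecane in such tiny volumes is likely to evaporate during drying and in the microscope vacuum. Sunflower oil is essentially non-volatile, but can leak and spread over the support. Since platinum supplies most of the contrast, the outlines will largely be collapsed shells or rings of particles. A collapsed sphere can still leave a round footprint, and a circularity of 0.9 could reflect buckling, the granular platinum edge or thresholding. Measuring 500 outlines improves precision without removing these effects.

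Agreement with light scattering does not show that the droplets survived. Scattering gives an intensity-weighted size that strongly favours larger objects, whereas the images give a number-weighted mean of major axes. For a distribution of appreciable width, the number mean should be smaller. Flattening widens outlines and oil loss shrinks them, so the two means could coincide despite substantial distortion. Light scattering also assumes spheres when reporting diameter, so it offers no independent check of shape.

We will therefore report the scattering diameter and polydispersity across the three batches as the size estimate in suspension, and label the microscope measurements as dimensions of dried residues. To describe native shape and platinum coverage, we will vitrify fresh emulsion and use cryo-TEM in ice thicker than the droplets, with tilted views to check for flattening. Until then, similar outlines will not be taken to show that the two oils form droplets of the same shape.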